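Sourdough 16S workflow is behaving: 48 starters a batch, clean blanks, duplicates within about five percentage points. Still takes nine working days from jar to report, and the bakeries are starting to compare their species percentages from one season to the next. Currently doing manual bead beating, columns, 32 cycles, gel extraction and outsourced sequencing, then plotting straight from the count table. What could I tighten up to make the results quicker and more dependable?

I'd replace gel extraction first for speed, and add a mock community for dependability.

1. Use magnetic bead cleanup, about 0.8× for V3 to V4, and move to plate-based bead beating and extraction.
2. Try 25 cycles to reduce chimeras and bias.
3. Include the mock and a frozen aliquot of one reference starter in every batch to distinguish drift from seasonal change.
4. Script the report, remove chloroplast and mitochondrial reads, and fix the database version. Group species that 16S can't separate.
5. Book sequencing slots ahead, or consider in-house Nanopore if the queue dominates.

Run one batch both ways before switching, so earlier seasons stay comparable. Tell bakeries that percentages are shares of reads, and that shifts around five points may be noise.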